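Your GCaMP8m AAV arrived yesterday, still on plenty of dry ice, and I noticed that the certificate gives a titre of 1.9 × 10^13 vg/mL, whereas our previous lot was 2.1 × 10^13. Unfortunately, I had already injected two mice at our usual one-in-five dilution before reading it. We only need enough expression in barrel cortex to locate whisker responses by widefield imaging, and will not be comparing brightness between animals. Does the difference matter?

No, the difference does not matter for your experiment, and both mice should be fine to use. Your one-in-five dilution gave 3.8 × 10^12 vg/mL instead of 4.2 × 10^12, about 10% less, which is within normal variation in titre measurement and injection delivery.

Keep the same dilution and volume, and image after your usual expression period, typically two to three weeks. Store the remaining stock at −80 °C, in single-use aliquots where possible.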